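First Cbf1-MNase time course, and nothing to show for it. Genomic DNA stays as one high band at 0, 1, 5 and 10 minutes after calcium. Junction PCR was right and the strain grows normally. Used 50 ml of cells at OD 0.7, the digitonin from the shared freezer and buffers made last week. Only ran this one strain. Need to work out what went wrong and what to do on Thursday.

My best bet is poor permeabilization from the shared digitonin. In order, I'd check:

1. Digitonin. Make fresh 2% stock, heat to dissolve, and use 0.1% for 5 minutes at 30°C.
2. Calcium. Remake the stock and buffer, checking that 2 mM calcium exceeds the EGTA, normally 0.1 mM.
3. The fusion. Junction PCR misses frameshifts, so sequence the tag and blot for it.

On Thursday, run Cbf1 beside a proven strain, such as Reb1-MNase or free MNase, with old and fresh digitonin, adding a 20 minute point. Rescue by fresh digitonin settles it. If only the control cuts, suspect the fusion and try another clone. If an intact fusion still won't cut, MNase may not be reaching DNA, so restore the standard linker (about 33 residues, including 3xFLAG) if yours is shorter, or tag the other end. If nothing cuts, borrow working buffers.

Check a TapeStation trace too, since sparse cutting can leave the genomic band looking intact.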